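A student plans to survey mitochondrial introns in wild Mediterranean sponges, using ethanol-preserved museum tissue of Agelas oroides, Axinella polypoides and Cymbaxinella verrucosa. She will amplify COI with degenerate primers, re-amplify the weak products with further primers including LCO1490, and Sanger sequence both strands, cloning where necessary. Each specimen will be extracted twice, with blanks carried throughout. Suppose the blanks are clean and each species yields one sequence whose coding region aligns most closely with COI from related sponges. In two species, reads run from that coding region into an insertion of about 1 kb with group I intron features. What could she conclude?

Degenerate COI primers and LCO1490 amplify DNA from many organisms, and re-amplification can bring up traces from the animals and microbes living in a sponge. Clean blanks exclude reagent contamination but not these residents, so the origin of a product must be judged from its sequence.

Here the sequence settles it. Each species gives a single sequence whose coding region is closest to COI from related sponges, and the reads run directly from that region into the insertion. The intron is therefore on the same molecule as sponge COI. A fungal or algal intron would come with fungal or algal flanks, and a PCR chimera is very unlikely to recur at the same junction from separate extractions.

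She can conclude that the sampled specimens of two species carry a putative group I intron of about 1 kb in mitochondrial COI, while the third has none in the amplified region. Aligning the sequences with intron-free COI will give the insertion sites for comparison with those of other sponges.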